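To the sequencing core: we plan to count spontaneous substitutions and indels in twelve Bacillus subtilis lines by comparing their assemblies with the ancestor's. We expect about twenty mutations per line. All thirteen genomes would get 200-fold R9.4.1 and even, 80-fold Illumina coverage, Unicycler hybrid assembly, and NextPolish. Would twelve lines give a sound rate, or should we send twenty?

Depth is what most clients worry about, and yours is ample. However, every replicate passes through the same single method of correction. Replication reduces scatter, but errors that a method can't reach arrive with each new sample.

Short reads probably leave such errors in repeats. Wherever these differ between a line and its ancestor, you would count mutations and overestimate the rate. In Salmonella, your pipeline leaves several dozen errors per genome, more than your expected signal. Putting medaka before NextPolish cuts that to about six, despite a temporary rise into the thousands. For Bacillus, we can only suspect a similar gain.

Before adding lines, let us finish the ancestor and two descendants both ways: as you propose, and with one basecaller-matched medaka round before four NextPolish rounds. We'll check disagreements between the final versions in both read sets. If medaka helps, unsupported mutations should drop out. We would then use it throughout, and choose the number of lines from the verified counts.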